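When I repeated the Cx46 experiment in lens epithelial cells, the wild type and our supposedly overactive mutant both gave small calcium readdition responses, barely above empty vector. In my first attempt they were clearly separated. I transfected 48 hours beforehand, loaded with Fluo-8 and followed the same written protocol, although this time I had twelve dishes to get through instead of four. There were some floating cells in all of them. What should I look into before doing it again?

My best bet is the longer wait with twelve dishes. Check whether the earliest dishes responded best, then consider these in order:

- Extended time in calcium-free buffer or dye stresses cells and can raise baselines, shrinking responses. Stagger loading and time each calcium-free incubation identically.
- Transfection may have been poorer, or the strongest expressers may have died. Check expression and try 24 hours with less DNA. Floaters in empty vector dishes point more towards reagent toxicity or handling.
- Loading may have been weak. Use fresh Fluo-8 and finish with 2–5 µM ionomycin in calcium-containing buffer.

Next time, run just two dishes per construct, interleaved, plus one mutant dish deliberately left waiting. If only that one fails, timing is your answer. If your first traces had a delayed wave that's now missing, also try preincubating in 60 µM calcium. Harsher deprivation can abolish that wave in keratinocytes, though lens cells may differ.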